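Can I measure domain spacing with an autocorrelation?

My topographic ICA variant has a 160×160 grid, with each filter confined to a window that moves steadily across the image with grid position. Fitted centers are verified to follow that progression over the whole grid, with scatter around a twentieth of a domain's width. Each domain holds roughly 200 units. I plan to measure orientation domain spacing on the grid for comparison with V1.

Yes. Grid domains mislead in standard topographic ICA, where they vanish once units are plotted at their receptive-field centers, probably for lack of global retinotopy. Your model has verified smooth retinotopy throughout, many units per domain and very little scatter, so its domains carry over to visual space.

Represent each unit's orientation θ as exp(2iθ), compute the spatial autocorrelation on the grid and average its real part radially. Take the first positive peak beyond the origin as the spacing, and use that in your V1 comparison.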